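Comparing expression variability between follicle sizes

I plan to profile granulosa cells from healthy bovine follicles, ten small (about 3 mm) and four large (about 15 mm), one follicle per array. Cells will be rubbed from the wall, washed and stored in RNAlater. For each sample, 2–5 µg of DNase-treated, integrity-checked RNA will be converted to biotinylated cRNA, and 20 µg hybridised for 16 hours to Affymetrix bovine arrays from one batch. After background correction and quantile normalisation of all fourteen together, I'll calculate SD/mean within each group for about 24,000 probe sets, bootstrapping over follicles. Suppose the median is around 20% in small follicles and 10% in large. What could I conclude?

A coefficient of variation includes measurement noise, and weak array signals are proportionally noisier, so it is worth asking whether the small follicles could simply have given dimmer arrays. To double the median, their signals would need to be substantially weaker across much of the array. Here, every array receives the same 20 µg of cRNA from integrity-checked RNA, and quantile normalisation gives all fourteen the same intensity distribution. Individual genes will be dimmer in one group, but others will be brighter, and both groups share a large pool of near-background probe sets. Intensity is therefore an unlikely source of a twofold difference across 24,000 probe sets.

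The unequal group sizes contribute little. With roughly normal variation, four samples typically underestimate the SD by about 11%, and ten by about 4%, which would turn a true 20% into roughly 18% and 19%, respectively. Four follicles do give an imprecise estimate, so report the bootstrap interval and treat the size of the ratio as approximate.

Provided that interval supports the gap, you could conclude that granulosa gene expression varies more from follicle to follicle among healthy small follicles than among healthy large ones, with the typical probe set showing about twice the relative spread. This fits small follicles being a developmentally mixed population, while those that reach 15 mm share a more uniform expression state.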